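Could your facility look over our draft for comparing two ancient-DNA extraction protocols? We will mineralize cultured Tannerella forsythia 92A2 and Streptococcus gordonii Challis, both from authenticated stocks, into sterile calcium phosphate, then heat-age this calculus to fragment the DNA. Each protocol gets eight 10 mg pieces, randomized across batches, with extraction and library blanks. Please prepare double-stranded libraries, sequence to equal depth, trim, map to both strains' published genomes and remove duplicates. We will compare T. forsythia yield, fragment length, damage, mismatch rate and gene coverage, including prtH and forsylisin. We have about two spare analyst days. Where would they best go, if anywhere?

Mapping ancient DNA usually means treating a modern reference as a stand-in for organisms that differed from it. In real calculus, strain divergence can inflate mismatch rates, and genuinely absent genes can look like failed recovery, a particular concern for virulence genes such as prtH and forsylisin. Here, however, the DNA comes from authenticated 92A2 and Challis, and the reads go back to those same strains' genomes. There is no unknown mixture of lineages to resolve. Any residual assembly errors or mutations acquired in culture are shared by both arms, so building a custom reference would be unlikely to change which protocol wins.

The two species may well release DNA differently, since one is Gram-negative and the other has a thick Gram-positive wall. Your outcomes are specific to T. forsythia, though, so that difference is not hidden in a pooled total. The organisms are also distantly related, and mapping to both genomes gives streptococcal reads their proper destination. Some short reads from conserved regions may remain ambiguous, but that should have little bearing on the two named genes. Pieces could vary in cell loading or heat exposure, and eight per protocol, randomized across batches, lets that variation appear as ordinary replicate scatter. The blanks cover contamination introduced during processing.

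Double-stranded library preparation does not recover all molecules equally, and it loses some very short or badly damaged ones. Because both arms receive the same preparation, depth and duplicate removal, the result is still a fair comparison of what each extraction delivers to that workflow. Likewise, heat-aged mineral is not identical to archaeological calculus, but this defines the scope of the benchmark, and further analysis of these reads would not extend it.

None of these points leaves a gap that two analyst days would usefully fill. We would run the draft as written and keep those days for other work.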